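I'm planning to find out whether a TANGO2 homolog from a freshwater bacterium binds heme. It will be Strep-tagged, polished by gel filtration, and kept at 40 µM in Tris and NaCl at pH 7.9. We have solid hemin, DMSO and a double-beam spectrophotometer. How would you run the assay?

Tag-mediated binding is the common fear, but that concerns His-tags, and yours is Strep.

I'd think harder about choosing an endpoint for something nobody has timed. Use a speedy example as your guide, and delay passes for failure. Certain marrow progenitors get dismissed this way: harvested at the standard week, they offer few dendritic cells, although plenty come after two, probably because their route has several stages.

Your equivalent is scanning within the hour and wrongly shelving the protein. With ferric hemin, a bacterial relative can take more than four hours to show a Soret peak near 412 nm. Adding DTT brings a larger peak sooner, so test both conditions on yours. Mix 10 µM protein with 10 µM fresh hemin, with and without 5 mM DTT. Age single-component controls alongside, because DTT can itself alter heme. Keep all tubes dark and scan hourly for six hours before any titration or negative report.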